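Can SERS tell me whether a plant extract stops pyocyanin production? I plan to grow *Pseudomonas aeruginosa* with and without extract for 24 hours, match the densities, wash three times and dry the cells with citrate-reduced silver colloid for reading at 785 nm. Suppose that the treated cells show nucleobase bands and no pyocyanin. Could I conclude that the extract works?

Your question concerns a secreted product, but your specimen is cells separated from their secretions and then dried. When preparation discards the surroundings and damages the cells, the signal tends to reflect what they held at that moment. This needn't track what they exported over the preceding day.

Here the accumulated pigment leaves with the broth, and the silver probably sees only what drying releases. An untreated culture could give the same blank, so you might credit an inactive extract.

In one laboratory strain, pyocyanin dominates washed, dried cells at 6 hours but is insignificant at 24, when the broth is blue-green. Its absence from your spectrum therefore wouldn't demonstrate inhibition. To assess production, measure pyocyanin in cell-free supernatants, with an extract-only blank and allowance for growth. If you also want the cell spectra, sample both treatments at roughly 3, 6 and 24 hours, adjusted to optical density 0.3, and compare with pigment and nucleobase standards. Interpret a loss only at a growth phase where untreated cells reproducibly show pyocyanin.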